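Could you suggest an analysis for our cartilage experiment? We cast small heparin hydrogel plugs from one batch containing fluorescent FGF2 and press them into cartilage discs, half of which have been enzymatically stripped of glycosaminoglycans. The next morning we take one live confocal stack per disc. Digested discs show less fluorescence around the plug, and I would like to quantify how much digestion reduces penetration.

First find out whether the plugs are still equally bright. Each holds a finite supply, and digested cartilage might drain it faster or make the protein less stable. A dim morning image could then follow extensive penetration the previous evening.

Image both groups in parallel at, say, one, two and four hours, and again overnight. Keep settings identical and the plug unsaturated. Record a thin band just inside each plug's boundary, then the cartilage in 10 µm shells. Subtract backgrounds from discs with unloaded plugs and use one common intensity reference.

Compare plug signals across treatment and time, with confidence intervals, before anything else. Compare profile areas and decay slopes only at times when the plugs match, and report any later depletion as a finding of its own. Avoid dividing by the morning plug signal, because the profile also reflects what the plug delivered earlier. Depleted overnight stacks alone cannot distinguish supply from penetration.

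I cannot tell you whether or how quickly your plugs will fade, so let the first series set your schedule.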